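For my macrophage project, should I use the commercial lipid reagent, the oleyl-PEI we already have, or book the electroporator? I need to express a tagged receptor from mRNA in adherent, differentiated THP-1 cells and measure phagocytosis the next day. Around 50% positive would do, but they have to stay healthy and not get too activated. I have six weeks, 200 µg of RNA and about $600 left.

Use the commercial lipid, provided it is one made for mRNA, such as Lipofectamine MessengerMAX. Getting 50% is realistic, the cells stay attached, and a small vial should fit your budget. Oleyl-PEI could take weeks to optimise and carries more risk of toxicity, while electroporation usually means lifting the cells and losing some.

The RNA may matter more for activation than the reagent. Ideally it should be Cap 1, made with N1-methylpseudouridine or 5-methoxyuridine, and depleted of dsRNA. If yours is unmodified, test it first and hold back money for cleanup or a small modified batch.

Differentiate about 200,000 cells per well in 24-well plates with 25 ng/mL PMA for 48 hours, then rest them without PMA for 48 hours. Try 100, 250 and 500 ng RNA per well, starting at about 3 µL of MessengerMAX per µg. Form the complexes in Opti-MEM, add them to cells in complete medium, and change the medium after 4 to 6 hours. The pilot will use under 20 µg, so aliquot the rest and store it at minus 80 °C.

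Check surface receptor at 6 and 24 hours, since it may peak before your assay, and use Fc block when staining. Measure viability and TNF or CXCL10, with LPS as a positive control, then take the lowest dose that reaches your target. Include untreated, lipid-only and irrelevant mRNA wells in the phagocytosis assay, because transfection itself can alter uptake. A pHrodo target helps distinguish engulfment from binding, and gating on the tag gives you a comparison within each well.

Allow two weeks for optimisation, differentiating a fresh batch weekly. If you reach only 30 to 40% with healthy cells, gate on the positives rather than pushing the dose. Move to electroporation if expression stays poor or lipid alone activates them. I'd only choose oleyl-PEI if someone in your lab already has it working in macrophages.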